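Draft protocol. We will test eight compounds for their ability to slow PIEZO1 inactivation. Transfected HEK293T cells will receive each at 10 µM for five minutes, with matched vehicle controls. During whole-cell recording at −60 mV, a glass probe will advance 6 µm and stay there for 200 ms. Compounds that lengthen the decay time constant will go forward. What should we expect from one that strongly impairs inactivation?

Comments. The protocol fixes the probe's position, but the thing being studied responds to load. Soft material held at one deformation gradually sheds its load, and a response can then fade simply because its stimulus does. Slowing some other route of decay may make little visible difference.

Here the cell probably relaxes under the probe, letting channels deactivate even when a compound keeps them from inactivating. Expect anything from clear slowing to none, so a useful compound could be discarded.

Poke decay is not a clean measure of inactivation, and apparent failures need pressure clamp as much as hits do. Results are mixed between laboratories, so check the agreement in your own cells.

1. Make cell-attached pressure clamp the primary assay for all eight compounds and vehicle, using a high-potassium bath and holding at −60 mV.
2. Apply 500 ms suction steps in 5 mmHg increments to about −80 mmHg, allowing ten seconds for recovery.
3. Average the ratio of peak to end-of-step current at three near-saturating pressures.
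4. Measure availability by comparing a rested −60 mmHg response with one immediately following 500 ms at −20 mmHg.
5. Drop a compound only if both measures match vehicle.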